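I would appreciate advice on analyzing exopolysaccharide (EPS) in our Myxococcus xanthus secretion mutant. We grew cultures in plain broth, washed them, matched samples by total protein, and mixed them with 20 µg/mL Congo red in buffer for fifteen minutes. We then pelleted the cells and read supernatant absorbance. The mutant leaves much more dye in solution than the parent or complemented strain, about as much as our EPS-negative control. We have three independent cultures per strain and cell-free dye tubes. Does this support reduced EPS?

Yes, it does. Congo red can mislead when an envelope mutant has to grow in its presence, because inhibited growth leaves a thin spot that looks short of EPS. Your cells finished growing before they met the dye, and you compared equal amounts of biomass. Growth inhibition therefore cannot explain the difference, and you can proceed with the ordinary binding calculation.

Subtract the buffer blank from every reading. For each sample, calculate the fraction bound as 1 − (supernatant absorbance ÷ cell-free dye absorbance), using readings within the instrument's linear range. Divide by the parent's mean fraction bound if you want relative values. Plot each independent culture, along with the mean and spread for each strain. Keep the EPS-negative control on the graph so that readers can see background binding.

Report that the mutant binds less Congo red, consistent with reduced cell-associated EPS, and that complementation ties the change to your gene. Use the term "cell-associated" because washing removed any polymer released into the broth.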